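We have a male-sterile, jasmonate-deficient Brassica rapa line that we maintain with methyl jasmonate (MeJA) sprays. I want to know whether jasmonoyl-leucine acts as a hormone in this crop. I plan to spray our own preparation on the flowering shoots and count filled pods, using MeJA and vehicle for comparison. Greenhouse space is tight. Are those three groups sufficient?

Make room for a fourth, treated with jasmonoyl-isoleucine (JA-Ile). Dissolve it in the vehicle you use for the leucine conjugate, and apply the same dose in the same way on the same days.

The warning comes from Arabidopsis. In its jasmonate-deficient aos mutant, MeJA sprays reliably bring back fertility, whereas sprays of homemade JA-Ile produce virtually no pods, even though JA-Ile is the active hormone. The flowers contain the conjugate and its metabolites all the same, so measuring uptake into whole flowers is no substitute for the control. That does not establish that Brassica behaves alike, and the extra group will show whether your own assay can register an active conjugate.

Grow the MeJA plants in another compartment, since the compound travels through the air, and compare their pod set with that of the JA-Ile plants. If JA-Ile rescues reproducibly and your candidate does not, you have a meaningful negative under those conditions. If only MeJA works, write that the test was inconclusive and leave the leucine conjugate on your candidate list.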